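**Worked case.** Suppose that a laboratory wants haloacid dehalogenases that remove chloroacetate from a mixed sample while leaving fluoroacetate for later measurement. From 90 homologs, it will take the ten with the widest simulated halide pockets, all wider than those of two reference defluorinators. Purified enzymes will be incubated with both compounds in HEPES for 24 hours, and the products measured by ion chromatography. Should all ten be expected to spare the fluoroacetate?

**Solution.** One might fear mistaking released chloride for fluoride, but ion chromatography resolves the two. Consider instead how the enzymes are chosen: an ability is declared absent because one local dimension differs from that of two proteins that have it. Two examples cannot mark out the range compatible with a function. Where remote parts of a molecule also influence that function, capable molecules can lie on both sides of the line.

Here the line is pocket width, and the capable molecules are unwanted defluorinators. Some or all of the ten may prove selective, but there is no good reason to expect more than from an arbitrary ten. Any defluorinator accepted on trust would consume the analyte and make later fluoroacetate measurements too low.

Halide-pocket compactness in molecular dynamics does not divide this family by substrate, and ancestry does not divide it cleanly either. The preference is set partly outside the active site, with the C-terminal tail a notable contributor. A classifier trained on whole sequences is the better-supported guide.

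The laboratory should align all 90, termini intact, with assayed defluorinators and confirmed negatives, train a random forest, and check it on clusters excluded from training. For this purpose it should favour diverse low scorers, at probabilities of 0.5 or below. Because few such predictions have been tested, each pick must then be incubated with 1 mM fluoroacetate for 24 hours at 37 °C, with a chloroacetate reaction alongside. Only enzymes that release chloride and no detectable fluoride should be kept.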